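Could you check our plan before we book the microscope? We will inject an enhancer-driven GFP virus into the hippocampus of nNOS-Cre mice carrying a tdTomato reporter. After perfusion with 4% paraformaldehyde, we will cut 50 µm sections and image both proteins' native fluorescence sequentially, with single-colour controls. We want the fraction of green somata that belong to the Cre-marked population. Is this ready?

Bleed-through is the obvious worry, but sequential imaging with single-colour controls takes care of it.

Counting overlap in heavily crosslinked tissue also resembles a setup that often undercounts. When detection requires one molecule to dock on another, covering the docking site makes the target seem absent. That is probably why nNOS immunostaining misses many hippocampal neurons after 4% paraformaldehyde, and why such counts call for brief fixation in 1% instead.

That failure needs a binding step, however, and your detection has none. GFP and tdTomato emit their own light, and both remain visible after routine fixation. Whether an antibody could reach nNOS has no bearing on whether a cell is red.

Go ahead with the 4% perfusion. For each mouse, divide the somata that are both green and red by all green somata, multiply by 100, and report that as overlap with the Cre-marked population.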